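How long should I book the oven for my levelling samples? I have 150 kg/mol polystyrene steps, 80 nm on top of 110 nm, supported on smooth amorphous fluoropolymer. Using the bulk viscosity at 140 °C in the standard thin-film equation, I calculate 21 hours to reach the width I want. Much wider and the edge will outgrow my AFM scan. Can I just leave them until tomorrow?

Plan on about three hours, and take a first look after one. Your calculation assumes the melt sticks to the coating, but most of your flow will come from slip.

You may hear that levelling suppresses slip. It does relative to dewetting, but the slip length b still reaches 300–350 nm for long chains, a scale set by monomer size times entanglement length. Allowing a few tens of nanometres works only around 10 kg/mol.

Estimate it from 1/b = 1/(aN[1 + (N/Ne)²]) + n/(aNe). Use a = 0.3 nm, Ne = 517 and n = 0.45 together, since n was fitted with that Ne. Your chains have N ≈ 1,440 monomers, giving b ≈ 315 nm.

Now divide your time by F ≈ 1 + 3b/h₀. Your base plus half the step is h₀ = 150 nm, so F is about 7.

This is approximate for so tall a step, so put a matching film on bare silicon in the same oven. Fit its ratio of surface tension to viscosity with b = 0, then hold that fixed and fit only b for the coated sample.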